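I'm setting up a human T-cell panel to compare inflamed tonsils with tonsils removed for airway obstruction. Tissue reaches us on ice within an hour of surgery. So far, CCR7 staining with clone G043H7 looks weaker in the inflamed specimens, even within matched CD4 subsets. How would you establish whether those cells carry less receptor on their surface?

First find out whether your antibody sees occupied receptor. In mice, bound CCL19 can weaken binding of clone 4B12, making ligand-rich tissue appear receptor-poor. That evidence is limited, reports differ, and your clone may behave differently. Incubate control cells with and without CCL19 on ice, then stain cold. Check CCL21 too. If ligand has no effect, skip stripping.

If staining drops, expose loaded cells to ice-cold 0.2 M acetic acid containing 0.5 M NaCl for 15–60 seconds. Neutralize immediately with excess cold buffered medium and wash twice. Pick the briefest exposure that recovers staining while preserving viability, lineage markers and CCR7 on unloaded cells.

Then divide every donor's cold suspension between this treatment and a mock wash. Stain identically, with a viability dye and fluorescence-minus-one controls for each. Report both background-subtracted medians, using 1 − mock/acid as a rough masked fraction, and test whether washing changes the group difference.

Inflamed samples rising to washed comparison levels suggest occupancy. Falling comparison samples suggest acid injury. A persistent gap calls for permeabilized staining and mRNA measurements, because stripping cannot uncover internalized receptor.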